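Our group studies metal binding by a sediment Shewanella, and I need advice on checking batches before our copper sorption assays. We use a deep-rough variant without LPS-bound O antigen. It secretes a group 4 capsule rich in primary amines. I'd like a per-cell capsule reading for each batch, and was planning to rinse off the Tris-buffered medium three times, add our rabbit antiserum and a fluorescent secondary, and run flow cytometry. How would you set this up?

Those three rinses could remove much of what you want to measure. Capsule on deep-rough cells appears to be loosely held, so identical batches can look poor and uneven when stained alive.

Instead, centrifuge each sample softly once and draw off the medium thoroughly, since Tris uses up formaldehyde. Immediately bring the cells to 2 × 10^7 per mL in PBS with 0.5% formalin and no other additives. Mix overnight at room temperature. Now you can rinse, apply antiserum and secondary, and calculate mean fluorescence less the secondary-only value.

The order is essential, because later fixation cannot bring back shed material. Your polymer's amines are a reason to try this: they probably allow cross-linking to neighboring chains and proteins, while a polyclonal serum can still bind.

The approach has support from only one polysaccharide, so test it on yours. Divide several batches between live and fixed preparation, each with polymer-free cells and preimmune serum. Adopt fixation if readings rise and agree better without lifting the controls. Should they fall, suspect epitope damage and reduce the exposure.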